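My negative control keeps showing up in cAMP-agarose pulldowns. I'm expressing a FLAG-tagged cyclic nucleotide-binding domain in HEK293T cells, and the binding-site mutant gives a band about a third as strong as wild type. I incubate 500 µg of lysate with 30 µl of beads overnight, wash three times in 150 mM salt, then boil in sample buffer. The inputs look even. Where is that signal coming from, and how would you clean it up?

It's probably nonspecific sticking, since overnight incubation encourages aggregation and boiling releases everything on the beads. Residual cAMP affinity is the other candidate. To distinguish them, preincubate both lysates with 5 to 10 mM free cAMP. A mutant band that persists is background. One that disappears reflects real binding and calls for a second pocket substitution.

Spin the lysate hard, preclear with plain agarose, and bind for one to two hours at 4°C using 15 µl of BSA-blocked beads. Wash five times with 300 mM NaCl and 0.1% NP-40, changing tubes at the last wash. Most usefully, elute with 10 to 20 mM pH-adjusted cAMP instead of boiling.

If the band survives and also appears with plain agarose, suspect misfolding, and lower expression or try another substitution.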